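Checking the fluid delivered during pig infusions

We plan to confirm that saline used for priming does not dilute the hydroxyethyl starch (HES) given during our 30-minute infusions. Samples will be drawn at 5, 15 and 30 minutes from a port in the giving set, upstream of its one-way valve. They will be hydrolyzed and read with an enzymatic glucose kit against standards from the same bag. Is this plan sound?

The plan is sound. The kit reads low when starch is more substituted than its calibrator. That is the probable reason why pig plasma can read about a fifth below a total-glucose assay by the end of infusion. Fluid taken upstream of the valve has never entered the pig, so it contains the same undegraded HES as the standards.

1. Clear the port's dead space before each draw, because trapped saline would mimic dilution in the line.
2. Dilute samples and bag standards alike, so that their hydrolysates fall within the kit's linear range.
3. Hydrolyze and neutralize them in one batch with a saline blank, so that glucose yield and background are comparable.
4. Read them enzymatically and subtract the blank. The undetected, substituted share is the same in samples and standards and cancels out.
5. Divide each sample's concentration by the bag's to obtain the fraction of full strength delivered.

A total-glucose assay would add hot acetic acid without improving this answer. Go ahead with the kit.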